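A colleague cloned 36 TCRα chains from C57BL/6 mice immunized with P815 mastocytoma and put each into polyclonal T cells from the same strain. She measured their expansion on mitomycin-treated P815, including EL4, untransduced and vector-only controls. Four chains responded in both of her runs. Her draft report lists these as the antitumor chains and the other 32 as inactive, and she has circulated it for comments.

The only allogeneic stimulator on these plates was the tumor itself. Tumor cells can be killed by T cells in which they provoke no detectable expansion, possibly for lack of costimulation. Her controls support the four positives, but about as many killers again could be among the chains labeled inactive. That proportion is poorly established and needs checking with P815.

She should rerun the panel with two arms, one using P815 and the other using mitomycin-treated DBA/2 splenocytes, which share its H-2d haplotype. The new arm takes 300,000 splenocytes per 100,000 responders for 72 hours, with C57BL/6 splenocytes as its control. Any chain significantly above its own backgrounds and both control T cell populations in either arm remains a candidate.

Because splenocytes may display antigens that P815 lacks, the word "antitumor" must wait for a killing test. After 24 hours at two T cells per untreated fluorescent target, propidium iodide should show excess P815 death over controls, with EL4 unharmed. Including several chains that failed both arms would show whether killers are still slipping through.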